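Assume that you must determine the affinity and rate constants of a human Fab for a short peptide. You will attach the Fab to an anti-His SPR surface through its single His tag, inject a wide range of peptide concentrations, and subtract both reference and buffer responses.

**What should you look for before fitting?**

Look for association signals that turn downward at high concentrations. Some pairs do this, particularly with small peptides, despite both subtractions.

**Why not fit whole curves globally?**

A 1:1 association only rises toward a plateau, so it cannot match a descent.

**How do you obtain the constants?**

Truncate association before any descent and fit y = Beq × (1 − exp(−kobs × t)), with Beq the plateau. The slope of kobs against concentration is kon. Fit dissociation independently for koff, and divide koff by kon for KD.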